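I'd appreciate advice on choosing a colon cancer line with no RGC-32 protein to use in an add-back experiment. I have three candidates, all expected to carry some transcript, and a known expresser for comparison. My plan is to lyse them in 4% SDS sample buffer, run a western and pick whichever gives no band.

Retest any blank candidate with 300 mM NaCl in the sample buffer. In EBV-positive B cell lines, this exposes RGC-32 that SDS alone misses, though the benefit in colon cells is unknown. Lyse equal pellets of candidate and expresser with and without salt, then compare equal loads on one unsaturated blot with a loading control. If salt reproducibly uncovers a band that knockdown reduces, reject that candidate and screen them all with salt. If both lanes remain blank while the expresser works, choose that line, describing RGC-32 as undetectable under those conditions.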